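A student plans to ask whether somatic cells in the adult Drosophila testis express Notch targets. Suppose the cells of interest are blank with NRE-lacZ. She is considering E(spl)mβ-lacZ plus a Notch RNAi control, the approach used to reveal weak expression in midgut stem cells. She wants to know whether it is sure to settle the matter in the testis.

Question 1. What could go wrong if she stops at NRE-lacZ?

She could mistake undetected expression for an inactive pathway. In young, unchallenged female midguts, that reporter leaves stem cells blank despite their Notch-dependent target expression. E(spl)mβ-lacZ labels those cells faintly, beside much brighter enteroblasts. A similar miss is a risk in the testis.

Question 2. Is switching reporters sure to work here?

No. The pattern is known in the midgut, and another tissue may use different Notch targets. A second blank would still not prove inactivity. A faint positive could be background, spillover or expression unrelated to Notch, and even a validated signal need not track graded or current activity.

Question 3. What should she do?

She should try the second reporter, or an endogenous target, with and without effective Notch knockdown. She needs an independent cell marker and, for the reporter, identically imaged reporter-free testes. Signal that survives knockdown should not be credited to Notch. She should report signal that disappears as Notch-dependent expression, and describe cells that stay blank as reporter-negative.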